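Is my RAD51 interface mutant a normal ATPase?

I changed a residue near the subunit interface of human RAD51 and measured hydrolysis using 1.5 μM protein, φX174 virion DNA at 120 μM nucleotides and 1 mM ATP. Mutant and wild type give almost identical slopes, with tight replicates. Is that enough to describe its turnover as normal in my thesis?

You could be calling a nearly twofold defect normal. Wild-type RAD51 activity peaks near 3 nucleotides per protomer and then declines, so at your ratio of 80 it may match a slower mutant.

Repeat at 4.5 μM nucleotides, within a series of 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer for both proteins. A lower peak at the same ratio argues against weak binding, whereas a peak shifted toward more DNA suggests impaired binding or assembly. Evidence for masking is limited, so let your curves decide.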